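A clean mass spectrum of lipid A is easily misread as proof of a successful preparation. This lipid is cut from a bacterial surface molecule with mild acid, yet a treatment sufficient for several strains can leave another largely uncut, possibly because its adjoining sugars differ. The spectrum then represents only the fraction released.

More generally, a low yield under uniform treatment may reflect a poor match between sample and procedure.

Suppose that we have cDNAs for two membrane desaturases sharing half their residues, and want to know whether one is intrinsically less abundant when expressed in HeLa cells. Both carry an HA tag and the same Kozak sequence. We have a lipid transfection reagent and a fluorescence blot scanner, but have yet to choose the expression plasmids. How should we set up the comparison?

The tempting design gives two different sequences one treatment, a single vector. Like the acid, it may serve one well and the other badly, and we would blame the faint band on the protein. The resemblance stops at the remedy: acid can be strengthened stepwise, whereas vectors must simply be tried. Limited evidence suggests that the 5′ untranslated region (UTR) matters, although the cause is unproven.

Holding the vector constant does not cancel its effect, so use two.

1. Choose backbones with different 5′ UTRs and clone both cDNAs into each, preserving tags and Kozak sequences.
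2. Transfect all four constructs side by side, from at least two plasmid preparations.
3. Confirm by lysate dilution that every band is quantifiable, and normalize to loading.
4. Calculate the ratio of the proteins within each vector. If it approaches one in either, call neither protein inherently poorly expressed. If the gap persists, measure mRNA and turnover.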